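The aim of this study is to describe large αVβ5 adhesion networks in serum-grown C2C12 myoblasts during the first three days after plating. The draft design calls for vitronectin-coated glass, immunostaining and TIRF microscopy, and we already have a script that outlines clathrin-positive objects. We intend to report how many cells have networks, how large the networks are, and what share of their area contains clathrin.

A hasty analysis would conclude that networks are rare, small and filled with clathrin. They would seem rare because vitronectin takes about ten days to produce large ones. They would seem small and fully coated because the script detects only their clathrin plaques. We will therefore proceed as follows.

1. We will make fibrillar collagen I the main substrate, expecting networks within one to three days. On ice, we will mix eight volumes of 3–4 mg/mL rat-tail collagen with one of 10× DMEM and one of 10× reconstitution buffer, reaching about 26 mM bicarbonate, 20 mM HEPES and pH 7.4.
2. After centrifugation at 9,000 g for 3 minutes at 4 °C, we will spread it on chilled coverslips, thinly enough for TIRF. It will sit for 5 minutes on ice and 30 minutes at 37 °C in 5% CO₂, and stay wet until seeding in 10% serum.
3. Because collagen's faster action is supported only by representative images, a pilot will score both coatings at 24, 48 and 72 hours. The main cultures will be fixed at 48–72 hours.
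4. We will define networks as interconnected structures with αV and stonin1 but without paxillin or vinculin. This excludes focal adhesions, which integrin staining alone would count.
5. We will finalize these masks before viewing clathrin, then record network area and the fraction of cells with networks.
6. Coverage will equal clathrin-positive area within the mask divided by total mask area. We anticipate something like one fifth, but that expectation has little evidence behind it, so we will rely on our own measurements.
7. Matrigel cultures should retain coated pits while losing networks, and β5-depleted cells should show diffuse stonin1. If either control yields extensive masks, we will recheck staining and thresholds.

Our conclusions will apply only to fibrillar coatings with serum present.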